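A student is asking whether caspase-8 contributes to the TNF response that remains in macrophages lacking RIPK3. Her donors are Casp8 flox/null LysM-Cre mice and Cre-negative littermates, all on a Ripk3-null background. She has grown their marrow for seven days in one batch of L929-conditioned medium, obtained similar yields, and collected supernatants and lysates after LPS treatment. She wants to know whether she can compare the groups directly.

Start with what determines the harvested population. If a fraction f of progenitors loses caspase-8, and each leaves s times as many descendants as an undeleted cell, the deleted share is approximately fs / (fs + 1 − f).

With RIPK3 present, early loss can trigger necroptosis and push s toward zero. Flox/null cells need just one excision, so they may die early and leave mostly escapers. That is the proposed reason to use flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF when RIPK3 signaling must be preserved.

Her donors all lack Ripk3. This death pathway is closed, s should be near one, and the expression reduces to f. Needing only one excision is therefore an advantage, as usual.

She should keep her cultures, measure TNF, normalize to viable cell number, and compare genotypes with each mouse as a replicate. Laboratories report mixed results with caspase-8 deletion, so she should confirm it by routine PCR and immunoblot. Her conclusion will describe caspase-8 function without RIPK3, which is exactly what she asked.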